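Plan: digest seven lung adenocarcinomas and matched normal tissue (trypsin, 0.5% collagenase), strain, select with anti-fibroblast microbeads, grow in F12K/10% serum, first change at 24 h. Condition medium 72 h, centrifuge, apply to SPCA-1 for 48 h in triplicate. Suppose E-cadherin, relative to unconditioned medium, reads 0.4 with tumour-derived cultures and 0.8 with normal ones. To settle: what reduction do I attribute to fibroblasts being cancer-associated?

Fibroblast selection and serum culture were largely worked out on normal connective tissue such as skin. They rely on fibroblasts being recoverable after digestion and on contaminating cells failing to keep pace in culture. Lung tumours also contain malignant epithelium and abundant macrophages, so bead selection alone cannot guarantee equally pure cultures from both tissues.

Carryover could therefore make tumour-derived medium more active for reasons unrelated to fibroblasts. To explain the whole gap, however, contaminants would have to persist in appreciable numbers across several patients. Primary lung carcinoma cells usually establish poorly on plastic in ordinary serum medium, macrophages scarcely expand, and the first medium change removes unattached cells. Fibroblasts grow readily under these conditions, so the property that matters most holds here. Cytokeratin and CD45 staining would confirm this in the expanded cultures.

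Conditioning for 72 hours also consumes nutrients, which might lower E-cadherin nonspecifically. The normal cultures undergo the same incubation, so only a difference in depletion matters. At comparable cell numbers and medium volumes, that difference is unlikely to produce a twofold effect.

The recipient line limits the interpretation, because SPCA-1 is listed as HeLa-contaminated. The stock needs authentication before the response is described as that of lung adenocarcinoma cells. Both media act on the same recipient, however, so its identity does not bias their comparison.

The reduction attributable to cancer-associated origin is 50% relative to matched normal fibroblasts, since 0.4/0.8 = 0.5. Equivalently, it is an additional 40 percentage points on the unconditioned-medium scale. Of the total 60-point fall, 20 points also occur with normal fibroblast medium and should not be credited to cancer association.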